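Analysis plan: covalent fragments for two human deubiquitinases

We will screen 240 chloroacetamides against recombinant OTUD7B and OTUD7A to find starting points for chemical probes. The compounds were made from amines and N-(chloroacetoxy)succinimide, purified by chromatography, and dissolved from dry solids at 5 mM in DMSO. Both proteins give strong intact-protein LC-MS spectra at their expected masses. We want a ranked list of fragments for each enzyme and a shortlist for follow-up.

A hasty ranking by total modified protein would put indiscriminately reactive compounds at the top, so we will rank by the expected single adduct.

A further concern arises when such compounds are screened as crude reaction mixtures. Leftover ester can acylate the protein, and the hydroxylamine used to destroy it can abolish the MS signal of some targets, including OTUD7B. Crude libraries therefore call for a tolerance test on each protein. Our compounds were purified, so there is no leftover ester to quench and no hydroxylamine in the assay. We will run the ordinary screen.

1. We will dilute each stock a hundredfold to 50 µM with 1 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl. Each plate will include protein with 1% DMSO alone.
2. We will incubate for 24 hours at 4 °C, acquire intact-protein spectra, and deconvolute them with fixed settings for each enzyme.
3. We will confirm the unmodified mass and signal strength in the DMSO wells. Failed injections will be repeated before scoring.
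4. We will assign adducts using the compound's mass minus about 36.5 Da for the loss of HCl. Percentage single labelling will be 100 × single-adduct intensity ÷ the summed intensity of unmodified and all modified protein.
5. We will exclude compounds that add more than once and rank the remainder separately for each enzyme.
6. We will retest the leading compounds from fresh solutions and shortlist those whose labelling repeats.
7. We will assess the shortlist in an enzyme activity assay and by competitive profiling in lysate. Strong labelling can reflect reactivity or lipophilicity, so it does not by itself demonstrate inhibition or selectivity.

The report will give each compound's observed mass shift, percentage labelling and number of additions for both enzymes.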